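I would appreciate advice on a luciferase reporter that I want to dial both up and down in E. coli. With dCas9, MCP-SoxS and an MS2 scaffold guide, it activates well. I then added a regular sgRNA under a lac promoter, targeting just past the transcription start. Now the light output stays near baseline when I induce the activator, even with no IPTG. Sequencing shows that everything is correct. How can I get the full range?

Your activation disappears before you add IPTG, which points to leaked sgRNA. A plain guide probably loads dCas9 more readily than your activator does, so a little can both displace it and block the reporter.

Give the repressing spacer the identical MS2 scaffold, and tighten its promoter. At that downstream position, recruiting SoxS should not prevent repression.

Not every lab sees this problem, so test all four induction combinations, with and without the repression site. Weak activation only with the site present suggests remaining leak. An IPTG-dependent drop without it suggests competition, so lower that guide's expression.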